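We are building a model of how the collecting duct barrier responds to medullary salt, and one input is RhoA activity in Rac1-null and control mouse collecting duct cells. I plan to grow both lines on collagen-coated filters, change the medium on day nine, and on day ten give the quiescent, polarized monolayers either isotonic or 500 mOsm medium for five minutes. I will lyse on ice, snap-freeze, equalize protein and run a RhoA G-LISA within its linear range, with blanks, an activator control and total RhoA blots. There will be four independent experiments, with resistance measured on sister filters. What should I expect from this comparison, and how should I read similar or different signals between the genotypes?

Hypertonicity will probably raise RhoA-GTP in your controls within five minutes. Losing Rac1 might raise it further by removing antagonism, but a stable null line has had time to adapt, so similar signals would be unsurprising. Your linear range, activator control and total RhoA blots cover assay saturation, dead reagents and differing abundance, and fast, cold handling limits hydrolysis.

I am more concerned about what stimulus each line receives. A medium swap on plastic exposes all cells alike, whereas a polarized collecting duct sheet has a relatively watertight apical face and a permeable basolateral one. If salt is added only apically, tight controls may barely shrink, while a leakier null layer lets it reach the basolateral membrane. That would mimic altered signalling, and sister-filter resistance would flag the leak without correcting for it. The swap itself is also a risk. Your cells will have sat in the same medium for a day, and fresh medium, particularly with serum, can activate RhoA within those same five minutes. The isotonic arm would then be a stimulated baseline, potentially hiding both genotype and salt effects. I cannot tell how large either effect would be, but both are cheap to avoid.

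Keep the design, but deliver the challenge by gently adding warm concentrated NaCl to the existing medium in both chambers, with an equal volume of isotonic saline for controls. Compare the salt response between genotypes within each experiment. A higher null signal in both conditions suggests a shifted baseline, while a different increment suggests that Rac1 loss alters the response, possibly indirectly. Equal increases mean the bulk response at five minutes does not require Rac1. If neither line responds despite a working activator, the comparison says little about that requirement. Enter any similarity into your model with its confidence interval and as whole-cell activity only, since a junctional pool could differ without moving the lysate average.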